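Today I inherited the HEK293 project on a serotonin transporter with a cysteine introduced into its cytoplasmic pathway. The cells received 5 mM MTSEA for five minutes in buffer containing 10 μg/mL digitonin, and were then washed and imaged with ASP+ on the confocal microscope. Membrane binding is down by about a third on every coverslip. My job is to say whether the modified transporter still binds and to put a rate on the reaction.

What could losing a third mean? Every transporter might have lost a third of its binding, or a third of them might have lost it all. Consistent coverslips cannot distinguish these cases. Nor does 5 mM reassure me, since supposedly permeant MTSEA may barely reach an inward-facing cysteine until the membrane is opened enough. I have only one digitonin dose, so that is what I must vary.

First, I will keep the 10 μM ASP+ assay, as uptake will not survive detergent. I will outline the plasma membrane, exclude the interior, and subtract the signal seen with 10 μM fluoxetine.

Next comes the experiment that matters most. I will try 0, 10, 15, 20, 25, 30 and 40 μg/mL digitonin, each with five-minute MTSEA treatments spanning 1 μM to 5 mM, followed by washing and imaging. Every detergent dose gets its own MTSEA-free reference for normalization.

I want the smallest dose at which inhibition is maximal and the reference cells still bind well. Those cells should have almost stopped accumulating APP+ while keeping a clear ASP+ rim, perhaps half or more of the original signal. That expectation comes from a different cell line, so I need to see it in ours. I will believe that modified protein still binds only if the remaining signal resists both extra digitonin and extra MTSEA.

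At that dose I will also treat the parent lacking this cysteine. It need not be inert, but it must react far more slowly.

Only then will I calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Any earlier estimate could mostly describe reagent entry.

If we go on to compare conformations, ligands or substituted ions will be present only during MTSEA treatment, with everything washed into the same imaging buffer. A higher k would suggest a more open cytoplasmic pathway. I will make no claim of substrate contact from lost binding.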